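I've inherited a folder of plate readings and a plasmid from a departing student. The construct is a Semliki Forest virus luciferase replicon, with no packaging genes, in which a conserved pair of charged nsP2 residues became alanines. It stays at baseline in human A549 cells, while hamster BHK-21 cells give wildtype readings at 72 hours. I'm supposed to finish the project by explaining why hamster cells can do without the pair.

Can they do without it? The readings show that something replicated. Viral polymerases make mistakes, and a genome that regains the original residues can dominate in 48 to 72 hours with no cell-to-cell spread. If that happened only in BHK-21 cells, a requirement common to both lines would produce exactly this folder. Neither matching replicates nor a clean polymerase-dead well excludes it. So my priority is to read the sequence of the hamster cells' replicon RNA.

I need a new time course with mutant, wildtype and polymerase-dead transcripts, keeping an aliquot of each. Paired RNA and luciferase samples at 4, 12, 24, 48 and 72 hours should do. After DNase treatment, I'll amplify the mutated region by RT-PCR, checking that nothing appears without reverse transcriptase, and sequence the input plus everything that glows.

I must open the chromatograms, since base calls can conceal mixed or partly reverted codons. My estimate at each position is wildtype peak height divided by the sum of the peaks. A clean early trace proves little, given a detection limit of around 10 to 20 percent. Nor can I trust samples with hardly more RNA than the dead control, where surviving transcript may swamp new copies. For those, I'll turn to later harvests or negative strands.

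Suppose wildtype gains ground. Then hamster cells need the pair too, the outcome is reversion, and the old readings cannot represent mutant fitness. Restoring two codons takes several base changes, so stray wildtype plasmid is a serious alternative. I'd isolate and verify a new clone, then rerun.

Suppose instead that the alanines stay. I'd tile the replicon with overlapping amplicons to look for compensation, and accept tolerance only with stable sequence and wildtype-like early curves. Finally, I'd compare wildtype amplification in both lines, in case A549 cells merely push a general defect below detection.

Takeover is too sparsely documented for me to predict the outcome, so explanations can wait for the traces.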